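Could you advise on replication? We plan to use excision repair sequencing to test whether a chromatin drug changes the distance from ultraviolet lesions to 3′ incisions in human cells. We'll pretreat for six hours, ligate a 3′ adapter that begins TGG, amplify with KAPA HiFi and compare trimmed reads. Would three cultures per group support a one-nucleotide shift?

Before choosing a number, consider that your molecules are rebuilt enzymatically before you measure them. A preparation that performs a second, unplanned transformation will repeat it in every replicate. Chemists meet this when hydrochloric acid, intended only to unmask a group, also replaces bromine with chlorine on an electron-rich ring, leaving a contaminant that proton NMR can overlook.

Your hidden contaminant would be shortened reads. KAPA HiFi can copy fragments that escaped 3′ ligation, probably by priming at TGG inside the insert. The trimmer takes those bases for adapter, bringing the apparent cut at least three or so nucleotides closer to the lesion. If the groups differ in ligation efficiency, that could look like a drug effect.

Run a pilot of both conditions first. In each library, measure by read length how often TGG immediately follows the alignment, and compare that with the product of the background base frequencies. If you find an excess, typically in short reads, discard TGG-followed reads at every length from both groups. This costs only about 1–2% of genuine cuts. Then set your replicate number from the variation between filtered cultures.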